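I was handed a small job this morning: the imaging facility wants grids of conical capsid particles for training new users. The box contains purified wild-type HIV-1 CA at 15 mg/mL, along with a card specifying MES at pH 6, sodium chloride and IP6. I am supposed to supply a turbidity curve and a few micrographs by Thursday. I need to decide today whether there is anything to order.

Turbidity arises when soluble CA builds particles large enough to scatter light, so my curve depends on the buffer suiting the protein. When would this one be unsuitable? With HIV-2 CA, I would expect a flat line in NaCl, even at 3 M with IP6. I would then order glutamate, use it at 1 M, and work at pH 7.0 to avoid getting mostly spheres.

This box holds HIV-1 CA, however. It assembles with chloride present, and IP6 at pH 6 is its ordinary route to cones. I have nothing to order and will use the card as written.

I'll make up the buffer, pipette the protein in last, and record absorbance at 350 nm for an hour at 37 °C against buffer alone. Then I'll stain an unspun drop with 2% uranyl acetate and survey at least 50 particles over several squares. Published experience with capsid assembly salts is mixed, and a rising curve could be aggregate, so I want to see cones on that first grid before preparing the rest.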